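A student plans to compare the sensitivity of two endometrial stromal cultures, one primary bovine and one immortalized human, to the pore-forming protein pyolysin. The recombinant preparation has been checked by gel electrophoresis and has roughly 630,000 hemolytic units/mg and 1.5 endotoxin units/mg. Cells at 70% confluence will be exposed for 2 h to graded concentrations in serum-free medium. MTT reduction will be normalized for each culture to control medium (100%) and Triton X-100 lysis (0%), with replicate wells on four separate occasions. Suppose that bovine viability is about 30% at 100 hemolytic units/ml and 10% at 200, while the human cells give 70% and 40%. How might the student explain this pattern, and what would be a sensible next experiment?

Pyolysin binds accessible membrane cholesterol and assembles into large pores. Its hemolytic unit is defined on red cells, which lack the active membrane repair of stromal cells, so it standardizes the dose without predicting how much each culture will tolerate. Serum-free exposure avoids neutralization by serum cholesterol.

Contaminating endotoxin could conceivably contribute, since endometrial stromal cells respond to it. However, 200 hemolytic units/ml corresponds to about 0.32 µg/ml of protein and only 0.0005 endotoxin units/ml, roughly 0.05 pg/ml. That is orders of magnitude below usual stimulatory concentrations, and killing within 2 h would be implausible even at much higher ones. The gel check also makes a major protein contaminant unlikely.

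MTT was developed for counting metabolically active cultured cells and assumes that reduction tracks the number surviving. Both cultures suit it, and separate normalization accommodates their different baseline activities. Sublethal pores could depress metabolism and exaggerate death, but that would still represent pyolysin injury, and is unlikely to reverse such a large, dose-consistent difference.

The bovine culture is therefore more sensitive, with half-maximal effects at roughly 65 versus 160 units/ml, the former being extrapolated. More accessible cholesterol is the leading explanation, with weaker membrane repair an alternative. The difference cannot yet be assigned to species, because immortalization also differs. A sensible next experiment is to measure accessible cholesterol and pyolysin binding in both cultures, then repeat the dose curves after methyl-β-cyclodextrin depletion and cholesterol restoration, confirming lysis by LDH release. Greater bovine binding, with protection on depletion and resensitization on restoration, would support cholesterol, whereas equal binding would point toward pore assembly or repair.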